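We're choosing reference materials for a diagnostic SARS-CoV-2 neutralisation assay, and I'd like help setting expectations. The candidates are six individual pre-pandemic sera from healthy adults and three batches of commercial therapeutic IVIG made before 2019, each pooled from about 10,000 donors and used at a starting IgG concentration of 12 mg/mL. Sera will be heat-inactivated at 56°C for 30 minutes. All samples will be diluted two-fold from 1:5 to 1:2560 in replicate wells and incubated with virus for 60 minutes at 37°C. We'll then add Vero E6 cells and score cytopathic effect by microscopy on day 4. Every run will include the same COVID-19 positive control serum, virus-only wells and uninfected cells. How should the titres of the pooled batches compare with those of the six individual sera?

Pooling 10,000 donors broadens the antibody repertoire, but it averages concentrations. At 12 mg/mL, your IVIG has about the same total IgG as ordinary serum, and any rare donor's unusual activity is diluted roughly 10,000-fold. None of these donors had met SARS-CoV-2. Antibodies to seasonal coronaviruses will be common and may cross-react in binding assays, but they mostly recognise nucleocapsid or conserved parts of spike S2. They are very unlikely to protect a monolayer for four days.

The assay was designed for serum, so it assumes a sample near physiological pH and osmolality that cells tolerate. IVIG is often mildly acidic and contains stabilisers such as glycine, proline or sugars, with possible traces of solvent and detergent. Could these conceal neutralisation? They would have to disable antibody binding or damage the cells enough to mimic viral cytopathic effect. Bringing a typical 5–10% product to 12 mg/mL dilutes it roughly four- to eightfold, and your first dilution takes that to twenty- to fortyfold in buffered medium. These formulations are also made to preserve antibody function, and IVIG readily neutralises viruses that its donors have encountered. Masking is therefore unlikely, and a few wells of IVIG without virus would reveal any toxicity.

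I would expect all three IVIG batches and all six sera to have no detectable neutralising titre, reported as below 1:5, with cytopathic effect resembling the virus-only wells throughout the series. The COVID-19 control should neutralise at its usual titre, and uninfected cells should remain intact. Both kinds of material should serve as negative references, with the sera better matching patient specimens and the IVIG providing a large, consistent supply.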